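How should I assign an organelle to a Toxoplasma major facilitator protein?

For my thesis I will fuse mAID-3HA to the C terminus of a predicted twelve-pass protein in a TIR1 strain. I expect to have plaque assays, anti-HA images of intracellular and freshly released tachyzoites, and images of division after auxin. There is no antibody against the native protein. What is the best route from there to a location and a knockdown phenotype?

Don't let the anti-HA images settle the location alone. One putative Toxoplasma transporter marks the daughter inner membrane complex when it carries a small C-terminal epitope. With mAID-3HA at that end and no auxin, it collects transiently near the nucleus and is visible at its destination only on overexposure. The parasites grow and look normal, so a plaque assay gives no warning. The evidence is qualitative, the cause is undetermined, and nobody can yet say how many proteins behave this way.

First, make another knock-in with a small tag. Both 2xTy and 3xTy work for that transporter, making either a reasonable choice to try.

Second, image it alongside your untreated mAID line, with a marker for the organelle you expect. Take a long exposure as well as a normal one to uncover faint pools.

Third, match stages. Compare dividing parasites with dividing parasites, and keep the released tachyzoites separate. Even the Ty-tagged transporter sits near the nucleus in extracellular parasites, so mixing these groups could hide a difference or create one.

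Fourth, assess the knockdown independently of the pictures. You need normal untreated growth and shape, efficient degradation, rescue with a copy that lacks the degron, and the same defect by another method, such as U1 knockdown. The misplaced transporter fusion meets those tests. It is also depleted within an hour, against about a day for U1, which is a good reason to keep such a line.

If your lines look alike, you have no sign of a degron-specific shift, though an artefact of both tags is still possible. If they differ, see whether the Ty location fits the auxin phenotype, and tag another position if doubt remains. Put the Ty location in your thesis as the provisional assignment, and take the phenotype from the validated mAID line.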